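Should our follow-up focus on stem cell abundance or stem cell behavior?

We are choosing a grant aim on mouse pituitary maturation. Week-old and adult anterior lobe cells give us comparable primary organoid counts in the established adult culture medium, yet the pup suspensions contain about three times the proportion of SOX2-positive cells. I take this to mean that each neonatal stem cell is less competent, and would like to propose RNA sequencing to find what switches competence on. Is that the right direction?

Hold off on that aim, because its premise may reverse. The many supplements in adult medium collectively inhibit organoid formation by neonatal cells. This flattens the age difference, and dividing by a larger SOX2 fraction then makes the pups look inferior.

Remeasure first. Take three or more independent suspensions from each age and put half of each into your present medium. Give the other half the same base with RSPO1, EGF, SB202190 and cholera toxin, leaving out the FGFs, SHH, IGF-1, noggin, A83-01 and nicotinamide. Match seeding, feeding and counting times. For each condition, calculate organoids ÷ (cells seeded × SOX2-positive fraction).

In the simpler medium, neonatal stem cells may well outperform adult ones by around an order of magnitude. This has little independent confirmation, so make sure that any advantage comes from rising pup counts with adult counts intact. If it persists per stem cell, direct the sequencing at why young cells are more active. If normalization removes it, abundance is the better aim.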